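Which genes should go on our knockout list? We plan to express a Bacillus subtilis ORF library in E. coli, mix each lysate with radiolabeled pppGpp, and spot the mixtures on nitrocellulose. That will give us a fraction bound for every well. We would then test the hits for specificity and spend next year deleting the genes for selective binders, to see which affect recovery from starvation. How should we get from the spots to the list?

Best answer: Screening without competitor and checking specificity afterward can leave a real target off your list. A protein can sit just under the cutoff in the plain screen yet rank near the top with unlabeled GTP present, while many other hits drop out.

Run every lysate twice with about 0.2 nM ³²P-pppGpp, once without competitor and once with 100 µM GTP. Within each plate and condition, calculate Z = (fraction bound − plate mean) / plate standard deviation. Advance anything above 2.5 in either pass. Hits that persist or appear with GTP are your candidate selective binders.

Why would a competitor help? It probably displaces probe from proteins that bind both nucleotides, reducing background and spread. That is unproven, and ordinary variation between runs could also lift a borderline protein. The gain is known only for PurR, from a Bacillus anthracis library, so you may or may not gain genes. Neither explanation changes my advice, since a second pass gives borderline proteins another chance under both.

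Pool the two hit lists, confirm candidates with binding curves on purified protein, and then choose your knockouts.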